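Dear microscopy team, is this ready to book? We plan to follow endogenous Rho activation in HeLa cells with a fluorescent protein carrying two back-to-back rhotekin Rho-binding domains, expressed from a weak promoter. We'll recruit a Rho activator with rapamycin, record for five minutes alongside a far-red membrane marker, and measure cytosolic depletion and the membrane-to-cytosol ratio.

Contraction can mimic relocation, but your membrane marker will reveal shape changes. The other thing we noticed is the doubled binding module. If a module clings slightly to membranes, doubling can anchor it before any stimulus, making the baseline look active and the response small. That is probably why tandem WASp CRIB domains give a resting rim even at low expression. For those Cdc42 sensors, a central or dimeric fluorescent protein partly helps.

Your domain, however, comes from rhotekin, for which repetition is an established way to improve relocation. There is no reason to rearrange it. Book the session with the construct you have, collect your prestimulus frames, add rapamycin, and calculate depletion from background-corrected intensities as 100 × (1 − after/before).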